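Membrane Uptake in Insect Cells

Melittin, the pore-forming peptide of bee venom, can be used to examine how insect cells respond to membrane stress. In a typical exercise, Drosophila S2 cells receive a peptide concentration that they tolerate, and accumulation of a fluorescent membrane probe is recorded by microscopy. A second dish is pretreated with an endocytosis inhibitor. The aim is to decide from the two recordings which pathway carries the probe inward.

First measure membrane damage in cells receiving peptide and inhibitor together. Two treatments that are harmless separately may permeabilize cells jointly, and probe entering injured cells could make an effective inhibitor look useless. Support for this concern is narrow and comes from mammalian cells, so insect cultures need their own test.

Prepare four dishes per peptide concentration, containing solvent, inhibitor, peptide or both. Extend the series far below the tolerated limit. Over the recording period, determine the proportion of cells stained by propidium iodide. Interpret only concentrations at which uptake is stimulated, staining remains below about 5%, and the inhibitor causes no additional staining. Where it sensitizes cells, reduce the peptide and compare at equal damage, or choose another inhibitor.

Express fluorescence relative to time zero. Divide the peptide curve by the solvent curve and the combined curve by the inhibitor curve, then compare their areas within each experiment. Verify that the inhibitor works in these cells, and seek agreement from unrelated perturbations before assigning or excluding a pathway.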